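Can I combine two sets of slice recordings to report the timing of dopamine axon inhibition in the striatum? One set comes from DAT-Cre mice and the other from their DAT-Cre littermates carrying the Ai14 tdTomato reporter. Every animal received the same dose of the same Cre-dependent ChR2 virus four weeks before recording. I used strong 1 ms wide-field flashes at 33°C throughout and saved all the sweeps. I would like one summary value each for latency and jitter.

Your reporter, Ai14, supplies only a fluorescent protein. Latencies need separating when ChR2 itself comes from a reporter allele such as Ai32 in one group and from a virus in the other, because the allele can delay onset while jitter stays similarly low. All your ChR2 came from the same virus under matched conditions, so that source of delay is absent. Combine the sets as usual. Measure flash-to-current onset on each sweep, calculate each cell's mean and standard deviation, and summarize both across cells, with no latency offset for the reporter mice.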